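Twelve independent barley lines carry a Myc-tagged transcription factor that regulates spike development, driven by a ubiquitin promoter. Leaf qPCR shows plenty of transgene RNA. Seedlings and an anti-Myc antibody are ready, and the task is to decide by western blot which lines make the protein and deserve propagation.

With transcript level m, translation rate s and degradation constant k, protein follows dP/dt = sm − kP and settles at P = sm/k. The promoter keeps m high, but k can vary between tissues, leaving good lines with blank leaves. Since k is unknown, sample where the native gene is most active, here probably developing spikes, and check that guess against leaves first. Extraction inhibitors arrive too late to raise P. To investigate blanks, lower k in living leaf protoplasts with 50 µM MG132, blotting at zero, two and four hours beside DMSO controls. An MG132-dependent band suggests proteasomal turnover.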